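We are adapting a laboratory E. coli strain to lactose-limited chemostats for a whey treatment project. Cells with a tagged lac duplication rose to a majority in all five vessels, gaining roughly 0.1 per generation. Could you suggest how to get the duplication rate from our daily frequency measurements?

Most people would fit a Wright–Fisher model, but at this selection strength it can overstate the rate roughly fourfold, with intervals that miss the truth, while getting fitness and curve shape right. Matching effective population size does not help enough. Instead, fit a stochastic chemostat simulation that starts at inoculation and includes lactose-dependent division, washout and mutation. Alternatively, simulate chemostat trajectories with known rates, fit them with Wright–Fisher, and divide your real estimate by the ratio of fitted to true rate. Measure that ratio yourself, since the fourfold figure is not established for bacterial cultures.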